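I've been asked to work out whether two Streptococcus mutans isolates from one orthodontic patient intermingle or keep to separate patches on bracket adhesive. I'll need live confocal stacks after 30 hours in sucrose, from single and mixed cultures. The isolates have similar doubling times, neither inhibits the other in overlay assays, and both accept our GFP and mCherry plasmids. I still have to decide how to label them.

The obvious fear is that one will kill the other with a bacteriocin, but the overlays give me no reason to pursue that.

The choice that looks arbitrary needs more thought. Handing out identifiers by coin toss assumes that they're interchangeable and inert. If one changes its bearer's behavior, and I never see that bearer any other way, the change simply becomes part of my description of it.

In my case, a strain made clumpy by its plasmid would appear as islands of one color. I'd write that the isolates segregate, when the patient's own bacteria might mingle freely.

That isn't far-fetched. One S. mutans isolate can form a lawn with GFP and aggregates with an mCherry construct, while another is indifferent to the choice. The evidence is slight, and I don't know whether the protein or something else in the construct is responsible. I can't guess which of mine might respond, and matching doubling times or biomass won't reveal it.

So each isolate gets each plasmid. I'll grow those four and the two parents individually on the adhesive, in three independent experiments, with a shared counterstain and at least five stacks per sample. The parents will set the standard for form, coverage, aggregate size and thickness, and I'll discard anything consistently outside replicate variation. If red disturbs just one isolate, that isolate goes green. If everything passes, I'll mix them both ways round and check that the pattern stays with the isolate when the colors switch.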